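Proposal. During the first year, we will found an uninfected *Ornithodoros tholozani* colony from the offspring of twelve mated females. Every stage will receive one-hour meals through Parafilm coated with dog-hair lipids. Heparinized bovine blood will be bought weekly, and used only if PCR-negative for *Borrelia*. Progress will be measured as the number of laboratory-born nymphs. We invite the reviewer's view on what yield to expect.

Review. Introducing *Borrelia* with the blood is the familiar risk, and the screening deals with it.

I am less comfortable with the words "every stage". A procedure applied unchanged across a life cycle can deliver only as many animals as its worst-served stage lets through, and the smallest may be unable to use equipment that serves their parents well.

Here I expect the females to feed and lay, and the colony then to stall. The larvae do not readily feed through membranes, probably because they are too small to attach. A promising start would yield few nymphs, at a cost of months.

Please specify overnight immersion for the larvae, which survive and engorge in direct contact with blood. Five larvae, 14–32 days after hatching, should go into 100 µL of the screened blood at 35°C. They should then be washed three times with phosphate-buffered saline and dried, and the engorged ones housed individually in ventilated tubes, in darkness at 25°C and 80% relative humidity. These settings work but have not been optimised, so set the yield target after taking a few tubes through to first-stage nymphs.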